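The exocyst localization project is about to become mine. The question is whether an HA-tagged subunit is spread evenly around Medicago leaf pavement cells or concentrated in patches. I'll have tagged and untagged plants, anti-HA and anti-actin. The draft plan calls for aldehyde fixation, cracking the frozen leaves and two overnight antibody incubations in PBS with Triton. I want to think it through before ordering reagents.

The pattern will mean something only if my protein stays put through two nights in detergent. A complex can wash out of leaf cells that way. Arabidopsis ARP2/3 does unless it is pre-fixed with the crosslinker MBS, and it resists 1% Triton in microsomes, so a fractionation wouldn't reassure me. I don't know whether the exocyst behaves similarly, which is a reason to test it directly.

I'll set up four samples, with tagged and untagged leaves each prepared with and without MBS. The key treatment is 400 µM MBS for 20 minutes before any aldehyde, diluted fresh from dry DMSO. An hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde follows. For both, I'll work at room temperature in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9. Then I'll wash, shatter, permeabilize in 0.1% Triton and stain.

Actin will mark the opened cells, which I'll image at matched settings. Equally good labeling means aldehydes are enough. If MBS lifts the signal further above the untagged control, it goes into my protocol.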